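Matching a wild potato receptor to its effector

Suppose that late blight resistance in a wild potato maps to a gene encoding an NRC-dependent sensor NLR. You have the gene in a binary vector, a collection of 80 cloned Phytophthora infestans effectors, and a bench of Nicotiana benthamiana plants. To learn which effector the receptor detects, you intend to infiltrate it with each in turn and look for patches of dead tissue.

A dead patch arises when an activated sensor switches on an NRC helper, which kills the cell. Ordinarily N. benthamiana supplies that helper. A foreign sensor, however, can switch on the resident helpers without any effector, so that every patch looks positive. A weaker promoter may not stop this, and adding a potato helper leaves the resident ones in place.

First express the sensor alone in wild-type and nrc2/3/4 knockout leaves. If it is quiet and functional in wild type, screen there. If only wild type dies, replace the helpers. In the knockout, express each of the wild potato's NRCs from the 35S promoter, with and without the sensor. Keep one that stays quiet in both cases yet supports death with a known compatible sensor and effector. Donor origin alone guarantees nothing.

Then deliver sensor, chosen helper and one effector together into knockout leaves, starting at an OD600 of 0.2, and score at three days. Accept a hit only if death disappears both when the effector is omitted and when an unrelated sensor is substituted.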